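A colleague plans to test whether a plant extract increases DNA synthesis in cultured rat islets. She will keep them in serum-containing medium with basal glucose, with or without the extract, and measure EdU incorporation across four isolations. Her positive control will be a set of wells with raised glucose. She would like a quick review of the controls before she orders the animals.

Using a single stimulus as the positive control is customary, and its weakness is that islets may not respond. In non-diabetic human islets cultured with serum, IGF-1 alone can leave phospho-Akt flat at 90 minutes, while IGF-1 plus MSDC-0160 raises it. Results differ between labs, so people running that assay should check their own islets.

Her islets, however, come from rats, and rodent islets are reported to increase DNA synthesis with raised glucose unaided. The combination isn't a growth control anyway. She should keep her glucose control and proceed as planned.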